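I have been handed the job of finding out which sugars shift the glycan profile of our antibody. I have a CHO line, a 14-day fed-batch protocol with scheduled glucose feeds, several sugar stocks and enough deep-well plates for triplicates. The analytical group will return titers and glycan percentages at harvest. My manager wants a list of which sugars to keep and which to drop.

Most people would first spike in a few millimolar of each sugar and leave the feed alone. That could make me discard something useful, perhaps because glucose swamps it. I will instead swap out part of the glucose at every feed, holding total sugar mass constant and doubling the share from about 10% to about 80%, or two thirds at most for fucose. I want the lowest effective share with acceptable titer. Other labs' experience varies and the mechanism is unsettled, so I will also run matching doses and timing over full glucose.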